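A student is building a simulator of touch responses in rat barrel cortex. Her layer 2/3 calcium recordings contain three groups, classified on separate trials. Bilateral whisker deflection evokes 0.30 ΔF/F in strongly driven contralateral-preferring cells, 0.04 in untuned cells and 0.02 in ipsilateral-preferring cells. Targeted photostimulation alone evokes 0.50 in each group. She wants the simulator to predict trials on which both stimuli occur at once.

Question 1. What starting predictions should she enter?

She should add the light response P and sensory response S for the strongly driven group, giving 0.80 ΔF/F. For the others, she should use P + S − D, with D near 0.1. This gives 0.44 for untuned cells and 0.42 for ipsilateral-preferring cells.

Question 2. Since touch recruits widespread inhibition, why should she not reduce all three predictions?

The net suppression is selective. Cells well driven by the touch respond at about their linear sum, so a shared discount underestimates them by the whole amount deducted. Plain addition everywhere would instead overestimate the other two groups. This does not mean that driven cells receive no inhibition.

Question 3. How can she check that the rule suits her preparation?

The evidence is limited and comes from mice, so she should interleave light, touch, combined and blank trials in her rats. With combined response C, she calculates D = P + S − C for each group and session, expecting values near zero in the most responsive cells. She should repeat this at each simulated light power, because D may change with P.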